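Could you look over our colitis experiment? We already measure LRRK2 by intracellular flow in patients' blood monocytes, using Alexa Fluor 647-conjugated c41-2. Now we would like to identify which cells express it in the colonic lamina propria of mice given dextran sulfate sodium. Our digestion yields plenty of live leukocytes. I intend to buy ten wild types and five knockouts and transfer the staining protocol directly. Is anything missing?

I would change the animals first. Your patient assay benefits from abundant protein, whereas cultured mouse macrophages have approximately one-fifth the human level. Wild-type colon cells could be indistinguishable from knockout cells despite good antibody binding, and screening more clones may get you nowhere.

1. Make JAX 012466 your measurement strain. Its BAC transgene expresses unmutated mouse Lrrk2 from the native promoter, lifting macrophages to roughly human levels. Order knockouts and a few nontransgenic littermates with it.

2. Find the antibody concentration that best distinguishes transgenic from knockout spleen cells in the live CD45-positive, CD11b-positive gate. If none does, troubleshoot staining.

3. Pilot all three genotypes in inflamed colon. Experience with this approach is sparse and concerns other tissues. Rely on wild types only if the littermates clearly separate from knockouts.

4. Include colitic knockouts in every run, and subtract their median from the transgenic median for each matching population.

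Label the findings as overexpression, which could itself affect the colitis. If you need native amounts, immunoblot sorted cells.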